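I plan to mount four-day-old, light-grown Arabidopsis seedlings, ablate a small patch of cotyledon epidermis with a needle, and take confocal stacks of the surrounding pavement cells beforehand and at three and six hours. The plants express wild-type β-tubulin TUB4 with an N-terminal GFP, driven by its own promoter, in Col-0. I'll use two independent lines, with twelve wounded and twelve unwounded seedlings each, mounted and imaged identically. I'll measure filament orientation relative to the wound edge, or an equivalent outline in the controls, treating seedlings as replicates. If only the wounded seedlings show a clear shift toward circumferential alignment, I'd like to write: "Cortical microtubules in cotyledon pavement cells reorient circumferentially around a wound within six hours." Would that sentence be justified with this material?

The sentence needs the filaments to be cortical microtubules, their behavior to be reasonably normal, and the shift to be caused by the wound within the stated time.

I'll start with the reporter. TUB4 is a β-tubulin, the sequence is wild type, and it assembles into microtubules as part of the tubulin dimer. Filaments just beneath the outer face of pavement cells are therefore the right structures, and confocal stacks can locate them. The native promoter might give a modest signal, but the pre-wound images would reveal that, and dimness would blur an orientation shift rather than create one.

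Could the tag distort the response? Tagged tubulin can alter polymer dynamics or skew arrays. The N-terminal concern is strongest for α-tubulin, which supplies the residues that trigger GTP hydrolysis between dimers, whereas this fusion is on β-tubulin. The native promoter limits the risk of overexpression, and two independent lines address insertion effects. More decisively, any built-in skew would also be present before wounding and in controls, and it has no way to center itself on a needle mark.

Mounting is next. Coverslip pressure, hours of immersion and laser light can all reorganize microtubules, but the unwounded seedlings experience the same things, and the claim depends on their showing no shift. Lobed cells also have locally aligned arrays that could look circumferential by chance. The baseline images and equivalent control outlines cover that, while twelve seedlings per condition per line provide real replication.

Might tissue collapse mimic reorientation? These are walled cells fixed to their neighbors, so a small ablation shouldn't deform the survivors nearly enough to turn their arrays passively into a clear ring.

Finally, the wording claims no mechanism, so I don't need to separate mechanical stress from chemical wound signals. "Within six hours" requires only that the shift be present by then.

If the clear, wound-specific shift appears in both lines, the sentence is justified as written, and the experiment can go ahead as planned.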